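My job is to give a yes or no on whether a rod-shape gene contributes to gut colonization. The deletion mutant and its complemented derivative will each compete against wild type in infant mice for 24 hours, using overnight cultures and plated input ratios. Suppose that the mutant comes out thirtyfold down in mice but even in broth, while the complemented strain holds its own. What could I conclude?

All my cells would share one prior history, and an organism's past can shape its response well after conditions change. Nematodes raised at 24°C instead of 20°C largely fail to make big granules in the gonad core when heated later, perhaps because they have acclimated.

The equivalent here is that shape mutants can look normal after a night in broth and then colonize misleadingly well. That leads to a wrong verdict when a small deficit is read as an unimportant gene. But I would have a large deficit, repaired by restoring the gene. Growing cells might do worse still, and the answer would remain yes.

I need no further animals. I would conclude that the gene contributes, and report a thirtyfold deficit at 24 hours with stationary-phase inocula.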